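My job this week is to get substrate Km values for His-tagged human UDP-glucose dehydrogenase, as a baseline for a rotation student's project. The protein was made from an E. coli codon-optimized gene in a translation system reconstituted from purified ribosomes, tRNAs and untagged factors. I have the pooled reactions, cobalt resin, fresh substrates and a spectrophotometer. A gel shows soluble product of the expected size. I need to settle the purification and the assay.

I will use an ordinary cobalt purification and go straight on to the kinetics. This enzyme needs more care when it is grown in E. coli cells, where it picks up the metabolite UDP-4-keto-xylose. That inhibitor survives dialysis and gel filtration, causes a lag and inflates Km values, so it has to be removed on the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. My protein was translated from purified components and never met a cell or a lysate. Codon optimization supplies no metabolites, so there is nothing to strip.

1. I will dilute the reactions in 50 mM Na/K phosphate, pH 7.8, containing 300 mM NaCl and 5 mM imidazole, keeping the reducing agent within the resin's tolerance. Then I will spin out any precipitate and load the column.
2. I will wash to baseline with that buffer, then with phosphate containing 1 M NaCl, and then with phosphate containing 10% glycerol.
3. I will elute with phosphate containing 300 mM imidazole and dialyze into my pH 7.5 assay buffer.
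4. I will check purity by SDS-PAGE and calculate the subunit concentration as A280/50,600 for a 1 cm path.
5. I will follow NADH at 340 nm and 25 °C with 100 nM enzyme. One series will vary UDP-glucose at 5 mM NAD+, and the other will vary NAD+ at 400 µM UDP-glucose. Both will include replicates and blanks without enzyme.
6. I will take slopes before 10% of the substrate is consumed and convert them using 6,220 per molar per centimeter, remembering that each turnover makes two NADH.
7. I will fit the Hill equation and report Km, turnover and the Hill coefficient with their uncertainties.

Mild negative cooperativity for NAD+ belongs to the enzyme itself, so a coefficient a little below one will be no reason to change the purification.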